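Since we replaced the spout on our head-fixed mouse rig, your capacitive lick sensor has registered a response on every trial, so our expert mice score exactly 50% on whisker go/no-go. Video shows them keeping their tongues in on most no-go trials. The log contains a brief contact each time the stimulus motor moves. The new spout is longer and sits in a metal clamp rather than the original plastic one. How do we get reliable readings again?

The metal clamp is most likely coupling motor noise into the spout, creating a false lick on every trial. Refit the plastic clamp or insulate the spout with a plastic sleeve. Ground the motor housing and frame to one point, route the sensor lead away from motor cables, and recalibrate.

Then run 20 trials without a mouse. If contacts persist, run the motor mechanically detached from the rig. If that stops them, the longer spout is probably vibrating, so shorten it or clamp nearer the tip. Otherwise, shield the lead and raise the threshold, or fall back on an optical detector.

Check real licks against video before resuming. Exclude or rescore the affected sessions, and allow some refresher training, since correct rejections were treated as false alarms.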